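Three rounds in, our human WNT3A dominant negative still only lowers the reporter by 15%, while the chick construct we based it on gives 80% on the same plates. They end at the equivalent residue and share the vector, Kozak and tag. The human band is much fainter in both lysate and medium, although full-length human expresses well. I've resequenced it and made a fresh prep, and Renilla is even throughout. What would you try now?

I'd move the truncation point. A faint band in both lysate and medium, with healthy full-length expression, suggests that the human fragment misfolds and is degraded. Equivalent endpoints needn't be equally stable across species, and a simple secretion block should leave plenty in the lysate.

Make four to six versions ending within about 20 residues either side of the current cut, using the human WNT3 structure or an AlphaFold model to avoid splitting helices. Try one about 12 residues shorter even if it loses the conserved cysteine. Neither length nor that cysteine reliably predicts potency, so the best WNT3A cut needs testing. Avoid extra C-terminal residues, which can reduce activity. Include a chimera with the last 30 or so residues of the chick fragment. Blot lysate and medium beside full-length human, then titrate the best expressers against a fixed Wnt stimulus, with chick alongside.

While cloning, treat the existing human and chick transfections with 10 µM MG132 for four to six hours, and blot the insoluble pellets too. Preferential recovery of human protein supports degradation, while a pellet band suggests aggregation. Use this only for blots, since MG132 stabilizes beta-catenin. If neither shows anything, check transcript abundance and size by RT-PCR, because a low or misspliced message would call for recoding the insert.

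If you only need an inhibitor, carry on with the chick construct. To block endogenous Wnt secretion generally, 100 nM LGK974 is simpler, though it won't inhibit added ligand.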